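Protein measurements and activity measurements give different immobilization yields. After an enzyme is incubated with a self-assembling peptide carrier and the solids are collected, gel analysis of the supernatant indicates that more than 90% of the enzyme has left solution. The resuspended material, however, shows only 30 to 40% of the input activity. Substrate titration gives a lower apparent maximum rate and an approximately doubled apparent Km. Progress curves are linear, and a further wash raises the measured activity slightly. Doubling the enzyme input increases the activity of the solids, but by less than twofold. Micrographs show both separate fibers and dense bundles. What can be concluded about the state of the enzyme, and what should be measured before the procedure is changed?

The enzyme has largely left solution, but these results do not show that the missing 60 to 70% is denatured. The likeliest explanation is restricted substrate access within bundles, which fits the higher apparent Km and the less than proportional gain with loading. An inactive fraction may coexist, and linear progress curves exclude neither. The gain on washing suggests loosened bundles or removal of an inhibitor. One candidate is unassembled peptide, which can sometimes inhibit an enzyme that tolerates the finished fibers.

Four measurements should come first:

1. Complete the activity and protein balance across supernatant, washes and solids at both loadings, with a carrier-free control. This reveals precipitation, handling losses and carrier saturation.
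2. Assay the solids before and after gentle dispersion, at two mixing speeds. A rise indicates transport limitation.
3. Measure activity per bound enzyme at several lower loadings with saturating substrate. Recovery toward the free value indicates diffusion or crowding, whereas a constant deficit suggests impaired or inaccessible enzyme.
4. Add wash liquid to free enzyme to test for inhibition, and compare freshly dissolved peptide with washed fibers at the same concentration. If the carrier can be dissolved gently, assay the released enzyme to test for lasting damage, removing the dissolved peptide first.

Transport limitation calls for lower loading and less bundling. A persistent deficit favors binding to preformed fibers washed free of unassembled peptide, or attachment through a spacer.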